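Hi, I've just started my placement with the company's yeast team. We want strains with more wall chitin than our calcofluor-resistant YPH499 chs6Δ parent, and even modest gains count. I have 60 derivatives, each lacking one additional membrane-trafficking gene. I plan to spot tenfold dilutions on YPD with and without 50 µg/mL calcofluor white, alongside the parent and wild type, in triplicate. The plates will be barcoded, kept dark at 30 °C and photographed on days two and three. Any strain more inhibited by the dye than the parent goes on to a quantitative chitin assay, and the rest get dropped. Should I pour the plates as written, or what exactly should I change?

Calcofluor spotting works best for separating cells with normal chitin from cells with very little. The dye binds nascent chitin and disrupts wall assembly, so 50 µg/mL usually distinguishes wild type from a strain lacking Chs3 activity. That success depends on a large difference that straddles the threshold for growth inhibition. Your screen needs something more demanding, namely that a small rise from a low baseline produces a visible loss of growth.

The biology is suitable. Without Chs6, Chs3 is held inside the cell, and a second trafficking deletion can reroute it to the surface. Strong rerouting should restore sensitivity, and your plates would catch it. But the parent sits on the resistant plateau, and a derivative could gain appreciable chitin while staying there. Tenfold dilutions further obscure small differences, and triplicates would simply reproduce the same negative. A higher dose might help, but nothing here shows that any dose separates modest gains from so resistant a parent.

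The other concerns are minor. Slow growth is accounted for by the dye-free plates, darkness protects the dye, and wild type will expose an inactive batch. Some trafficking mutants will be sensitive because of unrelated wall defects, but your chitin assay would remove them. False negatives get no such correction, because you discard them unmeasured. With only 60 derivatives, the work saved hardly justifies that loss.

Do not pour these plates as a filter. Run the quantitative chitin assay on all 60 derivatives in triplicate, normalized to dry cell mass, with parent and wild type in every batch, and select on that result. I am fairly confident that spotting would find large gains, but it carries a real risk of discarding the modest ones you want.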